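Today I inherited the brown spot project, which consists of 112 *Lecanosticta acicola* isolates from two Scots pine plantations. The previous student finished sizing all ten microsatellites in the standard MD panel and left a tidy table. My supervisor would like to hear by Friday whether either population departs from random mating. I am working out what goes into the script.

Markers that share DNA travel together even when mating is random. The reference assembly puts MD11 within MD1 and has MD6 overlapping MD10, so my ten columns hold eight independent loci at most. Using them all could inflate the association index r̄d and mimic clonality, which clone correction would not fix. I will keep the cleaner marker of each pair plus the other six, rebuild genotypes, and only then clone-correct and test each plantation with 999 permutations. Afterwards I will switch partners to see whether the conclusion holds.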